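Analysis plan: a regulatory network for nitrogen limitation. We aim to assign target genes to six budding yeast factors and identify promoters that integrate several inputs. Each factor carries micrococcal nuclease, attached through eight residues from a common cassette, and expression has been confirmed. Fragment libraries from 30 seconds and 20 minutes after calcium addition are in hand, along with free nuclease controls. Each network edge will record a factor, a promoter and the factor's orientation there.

Factors that fail to cut will be scored as unmeasured, because short linkers can abolish cleavage and so erase real edges. Insufficient reach is the likely but unproven cause. We will retag with a shared linker of about 33 residues containing 3×FLAG and compare versions for each factor. Where cuts are symmetric, orientation will remain unassigned while we try the opposite terminus. Edges will come from the 30-second libraries, with direction read at strong motifs (p < 0.001). Late, poor-motif peaks may be nonspecific and will require independent validation before inclusion.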